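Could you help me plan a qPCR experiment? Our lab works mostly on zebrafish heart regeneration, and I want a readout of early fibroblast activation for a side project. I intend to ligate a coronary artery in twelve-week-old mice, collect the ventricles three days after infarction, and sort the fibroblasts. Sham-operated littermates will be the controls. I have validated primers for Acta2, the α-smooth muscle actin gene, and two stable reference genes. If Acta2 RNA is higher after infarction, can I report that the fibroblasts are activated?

Your signal arises because infarction kills heart muscle, and nearby fibroblasts respond by switching on a repair program. In adult mice that program includes Acta2, so RNA from fibroblasts sorted on day three contains more of the transcript than RNA from resting fibroblasts.

Your colleagues face a different situation. When part of an adult zebrafish ventricle is cut away, collagen-producing fibroblasts respond without detectably inducing Acta2, and relying on it misses their activation. But you will be measuring fibroblast RNA in adult mice three days after infarction, which is a species, injury and time at which the marker works. The usual procedure is right.

1. Assign littermates to ligation or sham surgery, and collect both groups on day three.
2. Take the same ventricular region from each heart, dissociate it, and sort fibroblasts with identical gates. Keep each animal's cells separate, since the mouse is your biological replicate.
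3. Extract RNA, remove genomic DNA, and reverse-transcribe equal amounts from every sample.
4. Run Acta2 and both reference genes in technical replicates, with your normal no-template and no-reverse-transcriptase wells. Average the replicate threshold cycles, or Ct values.
5. For each mouse, subtract the mean Ct of the two reference genes from the Acta2 Ct to obtain ΔCt.
6. Subtract the sham group's mean ΔCt from each mouse's ΔCt to obtain ΔΔCt. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCt).
7. Compare the groups statistically using the ΔCt values. Plot every animal, and give the fold change with its confidence interval.

Go ahead with the primers you have. If Acta2 RNA is higher in the infarcted group, report it as fibroblast activation at three days.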